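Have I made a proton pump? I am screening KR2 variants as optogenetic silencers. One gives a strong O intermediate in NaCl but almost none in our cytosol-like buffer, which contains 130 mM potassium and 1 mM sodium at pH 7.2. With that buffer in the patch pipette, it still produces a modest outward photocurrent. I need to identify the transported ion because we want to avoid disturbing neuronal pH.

Test potassium first. Wild-type KR2 moves it weakly at concentrations like yours, so current that survives sodium removal need not be carried by protons. Losing O does not settle the matter either, because its visibility can change without transport changing. One proposal is that sodium-free O resembles the dark state and cancels out of difference spectra.

Make another pipette solution with N-methyl-D-glucamine, which the pump cannot carry, in place of all the potassium. Keep the 1 mM sodium, pH and ionic strength identical, and avoid adjusting pH with KOH or NaOH. Extra stationary current density in the potassium solution indicates potassium transport. Run spectra in both buffers too. If currents are too small to compare, add membrane trafficking signals at both termini.

Next, vary pipette pH from 6 to 9 in the potassium-free solution, using a known proton pump as a positive control. Unchanged current argues against protons, although very high affinity transport remains possible.

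Published results conflict and mutants can differ, so verify the assignment with a potassium concentration series at fixed sodium.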